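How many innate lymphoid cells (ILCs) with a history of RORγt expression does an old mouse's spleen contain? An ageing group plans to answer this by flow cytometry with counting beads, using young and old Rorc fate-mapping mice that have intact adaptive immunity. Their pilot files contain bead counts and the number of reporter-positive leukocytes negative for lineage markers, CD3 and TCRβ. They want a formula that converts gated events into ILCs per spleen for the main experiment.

Start with which cells acquire the label. Fate mapping permanently marks cells that have expressed Rorc, including αβ T cells, which express it in the thymus. Let a spleen contain I marked ILCs and T marked T cells.

Some activated T cells downregulate CD3 and their receptor together, so the two stains fail on the same cells. If a fraction e escapes, the bead-calibrated gate count is A = I + eT. The contaminating share is f = eT/A, and rearranging gives I = A × (1 − f).

Since T vastly exceeds I, even a tiny e matters. Expect f to be roughly 0.4 to 0.8, which means about twofold to fivefold inflation. Measuring it requires a marker that persists when the receptor falls. CD5 does this, whereas CD90 and CD127 occur on both populations. The procedure follows.

1. Stain new samples for CD3, TCRβ and CD5, with CD5 in its own channel so that it can be resolved clearly.
2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive events.
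3. Calculate A as gated events × (beads added/beads acquired), divided by the fraction of the spleen stained.
4. Plot CD5 within the gate, placing the boundary with a fluorescence-minus-one control and the sample's own T cells.
5. Take the CD5-positive proportion as f and calculate A × (1 − f) for each mouse. Age may change both e and T, so the error need not cancel between groups.
6. Present the CD5 plots with the counts. Describe the pilot population only by its markers, noting that it may contain many T cells.

The rough range comes from little data and is not established for old mice. Check identity by sorting both fractions and measuring Trac and Trdc by quantitative PCR against αβ T, γδ T and non-T controls. The retained cells should resemble ILCs from RAG-deficient reporter mice.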